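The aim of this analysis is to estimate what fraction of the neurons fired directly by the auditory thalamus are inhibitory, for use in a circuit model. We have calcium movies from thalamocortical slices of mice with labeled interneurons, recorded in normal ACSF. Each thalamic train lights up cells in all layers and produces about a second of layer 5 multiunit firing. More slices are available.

A hasty fraction would describe cells recruited by UP states, which are recurrent network bursts. Lowering the current would also lose direct targets, because bursts often start first. Evidence for that ordering is limited, so we will check it with an intensity series.

We will record anew at a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). After confirming an unchanged early field potential, we will divide labeled responders by all responders in that solution, noting that raised spike thresholds may hide some targets.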